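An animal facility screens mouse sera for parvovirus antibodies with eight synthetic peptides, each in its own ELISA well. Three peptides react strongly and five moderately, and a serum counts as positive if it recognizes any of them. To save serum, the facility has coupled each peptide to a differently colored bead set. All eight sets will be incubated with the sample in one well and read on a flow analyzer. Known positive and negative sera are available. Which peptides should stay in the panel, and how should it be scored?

Keep all eight peptides, read each bead set separately, and continue to call a serum positive when any peptide exceeds its cutoff. Validate the transfer as you would any change of platform.

1. Titrate the serum and the fluorescent detection antibody so that weak positives separate clearly from negatives.
2. Include a bead set without peptide, and subtract its median fluorescence from that of each peptide set for the same serum.
3. Set a cutoff for each peptide from the negative sera, since ELISA absorbance cutoffs do not transfer to fluorescence.
4. Check the specificity of the whole panel. Eight readings provide eight chances for a false positive, so adjust the cutoffs if necessary.
5. Confirm agreement with the ELISA on independent sera, including weak positives.

There would be reason to trim the panel if the peptides were blended before being attached to one surface. Such a surface typically gives less signal than a serum's best peptide alone, even with antigen in excess. The probable explanation is that neighboring peptides are seldom identical, so antibodies attach by one arm and are lost during washing. Strong peptides tolerate this, whereas moderate ones can lose considerable sensitivity. Laboratories differ in what they find with small blends, so each blend needs its own cutoff and a comparison with separate wells on the same sera.

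In this facility, however, each bead carries only one kind of peptide. An antibody bound to a bead finds identical copies within reach of its second arm, however many other bead sets are suspended in the liquid. Sharing the well does not thin out any peptide on its own surface, and the analyzer still reports eight separate signals. The five moderate peptides can therefore contribute their coverage without diluting the three strong ones, and the full panel can proceed to routine validation.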